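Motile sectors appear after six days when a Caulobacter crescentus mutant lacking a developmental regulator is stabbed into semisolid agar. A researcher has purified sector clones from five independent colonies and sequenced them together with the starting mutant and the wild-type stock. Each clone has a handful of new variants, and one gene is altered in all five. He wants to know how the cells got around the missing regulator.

Mutations selected in these sectors comprise suppressors plus general adaptations to spreading. Both can recur, so five hits cannot distinguish them. Selected wild type can reveal the general adaptations alone, whereas the unselected stock reveals neither. Hence he should sequence independent wild-type edge clones after the same six days in the same agar, remove parental variants, and provisionally set aside genes altered in both backgrounds. Because different genes can relieve one defect, he should then seek a common pathway among the mutant-specific changes. That pathway supplies the candidates to test by reconstruction.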